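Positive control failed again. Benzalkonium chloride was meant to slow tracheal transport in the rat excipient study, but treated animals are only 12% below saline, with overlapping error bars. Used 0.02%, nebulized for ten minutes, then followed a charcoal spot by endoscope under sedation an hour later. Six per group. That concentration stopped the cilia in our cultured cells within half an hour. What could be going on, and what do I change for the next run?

My best bet is that too little benzalkonium chloride reached the cilia. Cultured cells sit in a constant concentration, whereas a rat's nose captures much of an aerosol, and what reaches the trachea is diluted, bound by mucus and cleared. At 0.02%, you are only at ordinary preservative strength.

Timing comes next, since mild slowing could recover within the hour. The assay may also be hiding an effect. In mice, quiet breathing can keep mucus moving even when cilia have stopped, though this isn't settled and needs checking in your rats. Sedation, cooling and drying all slow the controls, and six rats per group will rarely resolve 12%. If your saline values are low against historical runs, fix that first.

Before repeating the study, run a pilot with three or four rats per condition. Give saline, 0.02%, 0.1% or 0.2% directly into the trachea in about 25 to 50 µL, covering the segment you measure, and read at 15 and 60 minutes. Escalate stepwise and watch breathing, because it can cause bronchoconstriction. If 0.02% now works, delivery was the problem. If only higher concentrations work, it was dose, and an effect confined to the early reading means recovery.

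After the last reading, euthanize by anesthetic overdose and immediately follow a fresh spot at 37°C. If saline rats keep transporting while treated rats now stall, breathing was probably masking the effect, so measure ciliary transport this way in the main run. Check ciliary beating in the excised tracheas, then fix them for histology. Still cilia despite apparent charcoal transport after death suggest the spot is moving with fluid.

For the main run, take the lowest concentration that roughly halves transport without stripping the epithelium. Hold animals horizontal at 37°C, humidify the air, standardize sedation and keep the scope off the mucosa. Score the charcoal's leading edge from blinded video. For live readings, record breathing rate. A baseline in each rat a few days earlier can reduce noise, and I'd expect to need eight to ten per group, checked against your saline variance.

If the control must be nebulized like the excipients, deliver it through an endotracheal tube or pilot higher concentrations. If it remains unreliable, acute cigarette smoke or sulfur dioxide exposure are alternatives, though instillation with a matched saline group is simpler.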